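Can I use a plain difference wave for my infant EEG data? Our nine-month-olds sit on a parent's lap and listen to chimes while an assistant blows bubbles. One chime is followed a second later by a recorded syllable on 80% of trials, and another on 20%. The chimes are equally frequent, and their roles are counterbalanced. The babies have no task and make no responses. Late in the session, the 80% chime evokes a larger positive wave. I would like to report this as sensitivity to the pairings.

**Best answer:** Subtracting the low-probability average from the high-probability average is standard, but it can mislead when people race to respond to a target. There, the cue's P300 appears to grow mainly on trials where someone uses the cue to prepare, so a person who knows the rule but seldom acts on it may show nothing. You would then need to compare cues at matched response times, and compare fast with slow trials after the same cue.

Your babies only listen. With no speeded response to prepare, that problem does not arise, so go ahead.

For each infant, average the amplitude over your preselected electrodes and window, ending before the syllable. Subtract the 20% value from the 80% value, and report the group mean with a confidence interval. Given your counterbalancing, a reliable difference supports sensitivity to the pairings.

Even for speeded tasks, labs disagree about the preparation account, so test it yourself if you ever add a button-pressing adult group.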